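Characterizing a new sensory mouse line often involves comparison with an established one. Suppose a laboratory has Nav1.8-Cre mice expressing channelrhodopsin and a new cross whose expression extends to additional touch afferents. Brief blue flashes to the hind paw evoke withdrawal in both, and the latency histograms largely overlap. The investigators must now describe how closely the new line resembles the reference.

Overlap under flashes establishes similarity only for that waveform. Rapid onset produces a synchronized afferent volley, which can conceal differences that emerge as excitation builds. A fuller characterization pairs pulses with ramps.

Using a mounted source and constant spot size, raise intensity linearly from zero to a maximum over 15 s, stopping at withdrawal. A reasonable initial maximum makes the faster line respond within about 1–2 s. Apply it to both lines. Collect seven or more ramps per mouse, balance their order with pulses, and allow at least two minutes between stimuli.

Two summaries are required for each animal. The median gives its typical latency, while the standard deviation divided by the mean gives its inconsistency. Compare both across mice, because pooling trials confuses erratic individuals with differences among steady ones. Report nonresponses and censor them at 15 s.

Video should confirm continuous paw illumination, and opsin-negative controls should exclude heating. Delay alone does not demonstrate reduced pain. Evidence covers few lines, so inspect cumulative distributions under each waveform before claiming separation.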